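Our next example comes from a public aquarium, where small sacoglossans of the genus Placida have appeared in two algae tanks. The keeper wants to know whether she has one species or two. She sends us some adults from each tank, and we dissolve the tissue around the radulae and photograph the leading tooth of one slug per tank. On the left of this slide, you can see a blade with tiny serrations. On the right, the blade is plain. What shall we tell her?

It is tempting to say two species. But in Elysia, which also has blade-shaped teeth, those two pictures could come from the same mouth. The leading tooth can be plain while a much older one still carries denticles. We have few observations of this and no tested explanation, so for Placida we will have to look.

We mount several radulae per tank on their sides and put them in the scanning electron microscope, since a light microscope may miss serrations this fine. Call the active tooth zero and count outward. Now travel along every finished, exposed edge in the ascending limb, and then do the entire descending limb. Please remember that second limb, because it is the one people throw away as worn.

Beside each number, write denticulate, smooth or unscorable. A tooth earns "smooth" only after you have tilted the stage, and a fouled, covered or snapped edge is unscorable. For each animal, tally the denticulate share of scorable teeth in each limb.

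Suppose one slug has both kinds. That is a result, and it tells us that this slide cannot separate species. Our answer to the keeper will then need tooth tips, soft anatomy and DNA.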